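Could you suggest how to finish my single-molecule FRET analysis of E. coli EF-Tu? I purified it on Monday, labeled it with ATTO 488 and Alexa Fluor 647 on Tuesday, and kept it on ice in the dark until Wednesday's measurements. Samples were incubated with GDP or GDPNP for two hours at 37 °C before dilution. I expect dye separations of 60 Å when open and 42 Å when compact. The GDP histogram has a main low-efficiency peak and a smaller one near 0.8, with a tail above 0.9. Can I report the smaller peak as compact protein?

Yes, fit it as the compact population in the usual way. High FRET deserves extra suspicion when labeled EF-Tu has been frozen and thawed, which can unpredictably add a population at 0.9–1, even after flash-freezing in 25% glycerol. Your protein went from purification to labeling to the microscope without being frozen, so that explanation does not apply. Here is how I would proceed.

1. Select doubly labeled molecules, and apply your normal corrections for background, leakage, direct acceptor excitation and detection efficiency.

2. Predict the peak positions with E = 1/[1 + (R/R₀)⁶]. Taking R₀ as 53 Å, your distances give about 0.32 for open protein and 0.80 for compact protein. Your smaller peak sits where it should.

3. Fit both populations, and divide the compact area by the total area. Keep the bursts above 0.9. A peak centered near 0.8 has a finite width, and trimming its tail would discard real compact molecules.

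4. Analyze the GDPNP sample identically. This nonhydrolyzable GTP analog should shift the population toward compact, which supports both your assignment and the protein's ability to respond to nucleotide.

5. Keep the two-hour incubation in your repeats. Use 0.5–1 µM protein with 10 mM nucleotide at 37 °C, then dilute to 50–100 pM in buffer containing 1 mM nucleotide and 0.1 mg/mL BSA. Measuring immediately after adding GDP gives a higher compact fraction, possibly because of contaminating GTP.

6. Collect at least three measurements from two purifications, labeling shortly before the microscope sessions as you did this week. Report the mean compact fraction and its spread for each nucleotide.

Save Wednesday's histograms as your references, and open later sessions with the usual GDP control. There is no need to replace this batch or subtract anything from its compact peak.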